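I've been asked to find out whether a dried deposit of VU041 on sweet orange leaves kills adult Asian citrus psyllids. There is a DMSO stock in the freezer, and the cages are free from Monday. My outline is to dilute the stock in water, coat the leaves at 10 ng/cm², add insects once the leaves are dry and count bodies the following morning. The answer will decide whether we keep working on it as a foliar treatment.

A quick run of that outline could label a working insecticide inactive. The main trouble is that water and DMSO provide no surfactant. Against these psyllids, a VU041 leaf residue is over a hundred times more potent with 0.01% Tween-80. I can't count on a heavier deposit to make up the difference, since much higher doses can still fail without it. The Tween might help the compound spread and get through wax, or it might prevent crystals forming during drying, but my preparation would be the same in either case.

The benefit is established for this very compound and insect, so I can go straight to the assay.

First I'll dilute the stock into water containing 0.01% Tween-80, with final DMSO held at 0.1% in every preparation. Control leaves will get the same Tween-80 and DMSO with no VU041, so that I don't credit the compound with any harm done by its carrier.

Next I'll measure the leaf area and apply enough to leave 10 ng/cm². The deposits will dry for 24 hours at 25 °C before I confine the adults on them.

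My next-morning count needs changing too. Even with surfactant, I should expect about two days to pass before half the insects are moribund or dead at this dose. I'll book the cages for longer and record intoxicated and dead insects in separate columns at 24, 48 and 72 hours.

Control mortality should stay under 10%. At each time I'll calculate corrected mortality as (T − C)/(1 − C), with T the fraction dead on treated leaves and C the fraction dead on control leaves. The vehicle composition will go beside the results.

On Monday, then, Tween-80 goes into every treatment and control, and I'll base my recommendation on the full three days of exposure.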